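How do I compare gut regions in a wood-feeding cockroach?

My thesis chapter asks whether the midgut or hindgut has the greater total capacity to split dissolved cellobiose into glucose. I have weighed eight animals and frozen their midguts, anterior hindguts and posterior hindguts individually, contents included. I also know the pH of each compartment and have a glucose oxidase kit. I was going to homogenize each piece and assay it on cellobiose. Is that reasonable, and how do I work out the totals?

Yes, whole segments suit your question.

They cause trouble when people compare capacity to attack solid wood. Particles in the midgut are confined by the peritrophic membrane, so counting epithelial enzymes can exaggerate that region's ability to digest them. In that case you would assay the contents apart from the wall. Your substrate is dissolved cellobiose, which is small enough to cross the membrane, and you want total capacity. Leaving out the wall could discard much of the activity you are after.

1. Homogenize each segment in a recorded volume of cold buffer at that compartment's pH.
2. Keep the homogenate well mixed and assay it without discarding the solids, since some enzyme may be bound to membranes or particles.
3. Incubate a measured aliquot with cellobiose, using the same temperature and substrate concentration throughout. Try several times and dilutions to find the linear range.
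4. Include a homogenate blank without substrate, because gut samples contain glucose already, and a substrate blank without homogenate.
5. Stop the reactions by heating, spin them clear, and measure glucose against standards in the matching buffer.
6. Subtract the blanks and halve the glucose rate, since each cellobiose yields two glucose molecules.
7. Calculate activity per gram as (µmol cellobiose split per minute) × (homogenate volume / assayed volume) / (body mass).
8. Add the two hindgut values for each cockroach and compare the sum with its own midgut. Give the mean paired difference with a confidence interval, and show all three compartments so readers can see whether a hindgut lead comes from summing.

In the chapter, call this cellobiose-hydrolyzing capacity. It does not locate the initial attack on wood, and the amount processed in a living animal also depends on substrate supply and retention time.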